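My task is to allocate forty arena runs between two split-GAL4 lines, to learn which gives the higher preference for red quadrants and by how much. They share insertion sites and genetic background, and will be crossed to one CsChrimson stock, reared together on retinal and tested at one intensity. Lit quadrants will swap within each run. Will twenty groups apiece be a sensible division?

The obvious worry is a favoured side of the arena, but the swap cancels that. Less obviously, each score compares a complete stimulus with none, so it includes whatever delivery alone does. A ubiquitin carrier can similarly look active when compared with its omission, even though it cannot carry anything. Here, split-GAL4 flies can like red light without any targeted activation, making aversive neurons appear neutral.

That would mislead me if I were assigning valence from either score. But I'm asked only for the gap between two matched lines. A shared attraction may well be present, and subtracting the same control mean from both would leave that gap unchanged.

I'll run twenty groups each, interleaved, take one index per group, and report the difference between lines with its standard error, √(s₁²/20 + s₂²/20).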